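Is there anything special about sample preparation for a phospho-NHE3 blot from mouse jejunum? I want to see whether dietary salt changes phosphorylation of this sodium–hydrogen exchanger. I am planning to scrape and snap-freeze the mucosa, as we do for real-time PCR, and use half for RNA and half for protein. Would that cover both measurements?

Immediately frozen scrapings are fine for the RNA, but check the protein side first. Another membrane transporter, mouse LAT4, can be too degraded in scraped mucosa to allow phosphorylation blots, whereas washed villi give quantifiable ones. The reason is unsettled, and NHE3 may behave differently, but good RNA won't tell you whether your protein is intact.

I would plan around villi. Open and empty the jejunum, then work at 0–4°C. Shake 1–2 cm pieces for 10 seconds in each of three 20 mL changes of calcium- and magnesium-free PBS. Rotate for 30 minutes in PBS containing 2 mM EDTA and pour it off. Collect villi in fresh PBS with five gentle inversions, then again with 15 hard ones. Pellet them and prepare membranes, using protease and phosphatase inhibitors at both collection and lysis.

Before starting the diets, blot these alongside direct scrapings and inhibitor-washed scrapings from the same spare gut, lysed identically, to confirm that you recover full-length NHE3. Unless scrapings preserve it equally well, reserve them for PCR.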